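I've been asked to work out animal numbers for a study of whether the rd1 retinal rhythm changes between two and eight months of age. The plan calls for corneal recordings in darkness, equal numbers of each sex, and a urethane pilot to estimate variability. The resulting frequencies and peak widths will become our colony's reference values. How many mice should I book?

Before calculating anything, I notice that the pilot and both age groups would all be measured through the same intervention. If an aid to measurement changes the subject, a larger sample just estimates the changed value more precisely. I remember a genetic labelling line in flies that seems to shorten the neurons it marks, perhaps by harming them. Examining more brains from that line cannot recover the missing branches.

My counterpart to that line is urethane. It happens to slow the rd1 oscillation to 7-8 Hz and shave about 4 Hz off its width, although the reason is unknown and the evidence limited. Our reference values would be too slow and too sharp, and I couldn't assume that the pilot's variance applied under another drug.

So the numbers must wait for a pilot under ketamine/xylazine, where I expect 10-15 Hz, consistent with isolated retina, and a width near 5 Hz. I'll request 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally, with 10% ketamine supplements starting within the hour. These mice can breathe spontaneously. I'll use that regimen at both ages, pool nothing from urethane, and calculate the sample size from the variation between animals in the new pilot.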